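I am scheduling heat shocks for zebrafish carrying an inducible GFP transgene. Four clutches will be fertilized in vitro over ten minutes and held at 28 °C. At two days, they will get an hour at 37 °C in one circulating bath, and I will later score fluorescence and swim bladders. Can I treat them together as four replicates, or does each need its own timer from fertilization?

Uneven heating is the obvious worry, but a shared circulating bath deals with it. The other thing I notice is that embryos of slightly different ages receive one treatment and are then judged on health. That matters if the age spread straddles brief stages with different tolerances.

It does in genome doubling, where a zygote tolerates heat best for about two minutes between pronuclear fusion and first prophase, near 18 minutes. Shocks at the established 13 or 22 minutes also double the genome but are tolerated worse, for unknown reasons.

That effect needs heat to arrive during the first cell cycle. Your embryos will have left it two days earlier, and ten minutes is a negligible age difference by then. Put all four clutches into the bath together, in separate labelled tubes, time the hour once, and analyse each clutch as a replicate.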